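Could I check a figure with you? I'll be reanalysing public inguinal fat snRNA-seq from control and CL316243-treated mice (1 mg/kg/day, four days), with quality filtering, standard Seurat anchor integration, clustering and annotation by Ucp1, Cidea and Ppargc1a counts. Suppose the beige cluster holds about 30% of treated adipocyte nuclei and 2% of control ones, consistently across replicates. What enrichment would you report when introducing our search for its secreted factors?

Let's follow a nucleus from the fat pad to our fraction. First it has to survive isolation and filtering. Using nuclei avoids the flotation and breakage that lose whole adipocytes, and most mitochondria are left behind, so beige cells should not be heavily penalized by a mitochondrial filter. If beige nuclei are recovered somewhat differently from white ones, that bias acts in both groups. It could shift our ratio modestly, but it could hardly turn equal shares into 30% and 2%.

Next the nucleus enters a droplet, where it can pick up ambient Ucp1 RNA from treated tissue. That would spread a low background across cell types, however, and is unlikely to produce a distinct adipocyte cluster with Ucp1, Cidea and Ppargc1a raised together.

Then we integrate and cluster. Could the algorithm invent the population? Anchor integration pulls samples toward each other, so its usual error is to blur a treatment-specific state. Our annotation rests on marker counts, which integration does not create, and strong inguinal browning is what we expect after four days of a beta-3 agonist. Another method might move boundary nuclei, and a control share of 1.5% or 3% would give twentyfold or tenfold, but the conclusion would hold.

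Finally we divide by adipocyte nuclei, so changes in immune or stromal numbers drop out, and 30 divided by 2 gives 15. We can write: "Beige nuclei were enriched approximately 15-fold among inguinal adipocyte nuclei after CL316243 treatment, from about 2% to 30%, prompting us to search this population for secreted factors."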